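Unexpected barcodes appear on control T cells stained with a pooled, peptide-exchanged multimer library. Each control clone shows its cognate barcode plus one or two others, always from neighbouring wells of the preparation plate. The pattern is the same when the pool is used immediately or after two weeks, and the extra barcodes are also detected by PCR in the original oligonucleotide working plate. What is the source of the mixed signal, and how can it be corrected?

The source is almost certainly well-to-well contamination of the oligonucleotide working plate. The extra barcodes are present before any multimer is made, and they follow plate position. Peptide or barcode exchange within the pool should worsen with storage and would not favour neighbouring wells. Splashing during seal removal or mixing is likeliest, followed by tip carryover.

The affected multimers carry mixed labels, so washing will not rescue them.

- Test the master stocks by barcode-specific PCR or sequencing, with water controls. If they are clean, make a new working plate. If they are also mixed, reorder in individual tubes, asking for precautions against cross-contamination.
- Spin plates before opening, use fresh seals and filter tips, and leave blank wells between barcodes. Work away from amplified DNA.
- Verify the new plate, then rebuild the multimers from unbarcoded material. Quench each with free biotin and pool shortly before staining.
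- Restain the control clones, expecting one dominant barcode each with the neighbours at background.

Change the layout when you rebuild, and separate related peptides, so that any future carryover is distinguishable from cross-reactivity.

Existing data may still identify candidates where one barcode clearly dominates. Treat calls shared between neighbouring wells as unresolved, and confirm important hits with individual tetramers.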